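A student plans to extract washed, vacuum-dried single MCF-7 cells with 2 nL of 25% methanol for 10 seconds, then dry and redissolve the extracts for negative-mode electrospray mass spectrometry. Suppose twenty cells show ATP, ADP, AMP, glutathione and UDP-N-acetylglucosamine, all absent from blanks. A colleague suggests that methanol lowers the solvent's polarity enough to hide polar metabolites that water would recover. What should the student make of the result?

I start with how much the solvent has really changed. Methanol does lower polarity, but this mixture is three-quarters water, with a dielectric constant of roughly 70 against about 80. To hide polar metabolites, it would have to leave them largely undissolved. A cell of a few picolitres extracted into 2 nL is diluted roughly a thousandfold, so millimolar contents become micromolar, far below their solubility limits. Polar metabolites are routinely extracted with much more methanol than this.

I then look at what was detected. ATP, ADP and UDP-N-acetylglucosamine are highly polar and charged, and they should be among the first to suffer if the colleague's mechanism mattered. Ten seconds might not give complete recovery, but diffusion across a cell takes far less time than that, and methanol should help to permeabilise its membranes.

I would take the result as good evidence that the method recovers abundant polar metabolites from single cells, with the blanks supporting a cellular origin. It doesn't establish complete recovery, and undetected compounds could simply be scarce or ionise poorly. Still, nothing here suggests that 25% methanol is hiding the polar fraction, and the student can keep the solvent.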